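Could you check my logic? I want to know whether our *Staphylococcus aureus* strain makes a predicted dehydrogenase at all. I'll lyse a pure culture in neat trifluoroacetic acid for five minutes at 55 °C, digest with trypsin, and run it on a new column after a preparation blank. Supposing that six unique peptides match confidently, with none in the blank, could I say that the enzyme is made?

Most people would ask about carryover, but a new column and a clean blank would dispose of that.

What catches my eye is the brief chemical treatment of a heavily walled cell. Contents that stay enclosed go uncounted, so things that are there can look scarce or absent. With *S. aureus*, your protocol can yield just a third of the peptides that bead-beating does, possibly because the wall isn't fully disrupted, and neither killing nor protein yield reveals the shortfall.

To mislead you, though, that loss needs a conclusion resting on absence, amount or completeness. Yours would rest on detection. Poor extraction can hide an enzyme, but it can't create six peptides from one that was never made.

So yes, you could. Those identifications, from the organism itself, would show that the lysis was sufficient for your question. Use 50 µL of acid per 2 OD units, neutralise with 450 µL of 2 M Tris base, and digest as planned.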